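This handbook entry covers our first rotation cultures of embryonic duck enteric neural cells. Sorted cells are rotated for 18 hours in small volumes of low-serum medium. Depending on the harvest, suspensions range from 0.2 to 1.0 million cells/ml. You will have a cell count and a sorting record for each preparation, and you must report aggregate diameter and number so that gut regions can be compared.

1. Recount after the cells recover from sorting, and bring comparison samples to one density, preferably 0.3 million cells/ml. This matters most. Although aggregates restrict their own growth, suspensions above roughly 0.5 million tend to give smaller, much more numerous ones. A rich harvest could therefore mimic a regional difference.

2. Pilot 0.2 and 1.0 million cells/ml. Our expectation rests on quail work from one laboratory, so the threshold and magnitude in duck must be established here.

3. Match volume, duration, speed and sorting gates. Aggregates keep growing for at least two days, and faster rotation or neuron enrichment can enlarge them.

4. Predict counts with N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³), where N is number, C is starting density, f is the fraction incorporated and d is diameter. This works at equal volume and packing when division is negligible. Five times the density with diameters a fifth smaller would give nearly ten times the count at equal incorporation.

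5. Choose the objective on the densest sample, beginning with 20× phase contrast, because its aggregates should be hardest to resolve.

6. Choose field numbers on the sparsest sample. Divide your target, at least 50 aggregates, by its pilot count per field, since scaling by density alone can leave you short.

7. For sizing, allow five minutes of settling, move the bottom 20 µl to a non-adhesive dish and swirl to centre the aggregates. For totals, tile the entire sample, because centred fields are unrepresentative.

8. Set inclusion rules in advance and log small or loose clusters separately. Discarding them can conceal a decline in diameter.

9. Confirm the trend in independent preparations. If size drops but number fails to outpace input, look for dead or free cells, because the missing material must be somewhere.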